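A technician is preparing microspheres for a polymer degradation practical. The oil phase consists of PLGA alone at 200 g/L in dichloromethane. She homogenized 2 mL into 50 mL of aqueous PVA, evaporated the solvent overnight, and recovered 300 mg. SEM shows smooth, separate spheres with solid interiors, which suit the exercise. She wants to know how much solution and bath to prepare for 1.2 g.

Each sphere arises from a droplet that loses its solvent and keeps its polymer, so the product mass follows from a mass balance. An oil volume V at concentration c contains a polymer mass cV. If a fraction f survives collection, the recovered mass is m = fcV, and therefore V = m/(fc).

A second constraint would apply if the droplets carried PVP to form pores. Pore size in an 80/20 PLGA/PVP blend peaks near 2–2.5% oil to water, somewhat above dichloromethane saturation, and her ratio of 4% would be expected to leave small pores or none. Her oil contains only PLGA, however. There are no porogen domains to preserve, and solid spheres are the intended product, so the ordinary balance is enough.

Her batch contained 2 mL × 200 mg/mL = 400 mg, making f = 300/400 = 0.75. She therefore needs V = 1,200/(0.75 × 200) = 8 mL of solution and, at her existing proportions, 200 mL of bath. Running this as four batches of the original size keeps the mixing and evaporation unchanged.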